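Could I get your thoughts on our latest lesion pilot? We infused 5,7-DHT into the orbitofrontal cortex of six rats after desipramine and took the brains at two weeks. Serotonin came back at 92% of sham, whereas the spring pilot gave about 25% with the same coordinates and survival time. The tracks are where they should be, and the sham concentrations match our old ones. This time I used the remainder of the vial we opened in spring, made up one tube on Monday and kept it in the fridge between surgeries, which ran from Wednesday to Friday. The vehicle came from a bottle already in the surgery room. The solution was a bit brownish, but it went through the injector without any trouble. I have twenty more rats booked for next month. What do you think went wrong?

Your 5,7-DHT almost certainly oxidized. Brown solution is the giveaway, and there are three likely contributors:

- Two to four days in solution is too long, even refrigerated. Make it fresh daily, keep it on ice in the dark, and discard it if it discolors.
- The vehicle may have lacked active ascorbate. Use freshly made 0.1% ascorbic acid in sterile saline.
- The opened powder may have degraded. Buy a new vial and store portions desiccated at -20°C, ideally under argon.

Before committing the twenty, infuse three or four rats unilaterally with fresh toxin, keeping the desipramine and checking the free base correction. Compare hemispheres at two weeks, expecting something near your spring result. If depletion is still poor, postpone the cohort and check the volume your injector delivers.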